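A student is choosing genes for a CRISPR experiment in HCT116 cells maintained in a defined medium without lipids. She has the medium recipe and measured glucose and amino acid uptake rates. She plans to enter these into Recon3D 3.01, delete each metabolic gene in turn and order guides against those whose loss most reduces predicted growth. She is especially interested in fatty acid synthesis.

Uptake data from a lipid-free culture cannot support growth in Recon3D 3.01 once sinks are closed, because nothing synthesises the generic phospholipid acyl groups Rtotal, Rtotal2 and Rtotal3.

Question 1. Why would her planned ranking mislead her?

With default sinks, triglyceride enters for free and provides those groups, so fatty acid synthesis genes can appear dispensable. With sinks closed, even the undeleted model cannot grow, leaving nothing to rank.

Question 2. What must she change before deleting genes?

She closes sinks and demands and admits only medium components and oxygen. She then adds three cytosolic reactions: stearoyl-CoA + oleoyl-CoA + palmitoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, Rtotal-CoA ↔ Rtotal2-CoA, and Rtotal-CoA ↔ Rtotal3-CoA. Temporary demands must show that each donor is available without relying on linoleate, which human cells cannot make. Phospholipid production and growth should return, and closing all uptake should eliminate ATP and carbon production.

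Question 3. Which hits still deserve caution?

Lipid genes do. The assumed pool makes every donor compulsory, so blocking one looks lethal even where real cells might adjust their membranes. Her knockouts must test those predictions.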